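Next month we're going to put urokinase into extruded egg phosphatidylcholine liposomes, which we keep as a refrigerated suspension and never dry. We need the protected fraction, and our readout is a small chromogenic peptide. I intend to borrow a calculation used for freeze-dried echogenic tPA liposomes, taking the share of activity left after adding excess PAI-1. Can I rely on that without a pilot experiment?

No. That ratio works when shielded enzyme still cleaves the peptide, the same behavior that undermines intact-versus-lysed comparisons. This can happen in freeze-dried echogenic liposomes, with results varying among labs, but substrate access isn't established for yours.

Measure untreated (A), PAI-1-treated (B), Triton-lysed (C), and lysed-then-inhibited (D) aliquots, alongside free urokinase. Provided inhibition nearly eliminates D and free enzyme activity, B represents shielded enzyme. Divide C by free urokinase's C/A. If this corrected C clearly exceeds A, first try the unvalidated estimate 100 × [1 − (A − B)/corrected C]. Otherwise, use 100 × B/A.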